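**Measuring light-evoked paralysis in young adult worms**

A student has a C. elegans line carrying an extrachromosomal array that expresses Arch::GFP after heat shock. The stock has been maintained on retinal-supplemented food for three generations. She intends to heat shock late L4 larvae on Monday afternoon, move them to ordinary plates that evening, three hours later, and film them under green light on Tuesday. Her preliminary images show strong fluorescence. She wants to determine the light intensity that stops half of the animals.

The outcome depends chiefly on whether retinal feeding overlaps with accumulated protein. Arch needs all-trans-retinal (ATR) to respond to light, and its activity develops slowly. It is negligible 3 hours after induction, stops about half the animals by 9 hours, and is nearly complete by 12. Free ATR, meanwhile, appears to become insufficient within about 6 hours of withdrawal. Monday evening's transfer would therefore leave essentially no paralysis, despite three generations of feeding. Fluorescence would give no warning, because it does not depend on ATR.

The student should proceed as follows.

1. Seed plates with bacteria containing 500 µM ATR.
2. Heat shock late L4 larvae at 37°C for 30 minutes. **Recover them on ATR plates**, at 20°C in the dark.
3. Film 12–24 hours after induction. Most of the response is gone by the third day.
4. If ordinary plates are required, transfer at 24 hours and film afterward. Bound ATR keeps Arch working for at least another day. A transfer between 3 and 24 hours needs its own pilot.
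5. If any worms were induced without ATR, supply it at 24 hours and allow at least 3 hours for loading.
6. Calculate the intensity of the 550 nm light as power divided by illuminated area, and test a series. Expect half the worms to stop at roughly 2–5 mW/mm² and nearly all at 11–16 mW/mm².
7. Include continuous-ATR and never-ATR groups. Early withdrawal should resemble the latter. Feed fluorescent nonresponders ATR for 3 hours and retest them, as recovery indicates that cofactor was lacking.

These timings are approximate. The evidence is limited, arrays are mosaic, and depletion is inferred from behavior. A worm that keeps moving may also be weakly silenced. Recheck the schedule for another opsin, stage, temperature or dose, and do not assume the same failure with constitutive promoters, which let Arch load throughout growth.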